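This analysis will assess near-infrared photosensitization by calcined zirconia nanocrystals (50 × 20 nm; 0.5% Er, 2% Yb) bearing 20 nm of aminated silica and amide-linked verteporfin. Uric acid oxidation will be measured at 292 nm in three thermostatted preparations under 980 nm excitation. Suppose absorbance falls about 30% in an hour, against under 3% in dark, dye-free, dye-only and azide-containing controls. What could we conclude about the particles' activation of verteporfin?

If I concluded that the particles activate verteporfin and was wrong, what could have slipped past these controls? My first thought is heating, because water and ytterbium both absorb at 980 nm. But the preparations are thermostatted, and the dye-free and azide samples absorb essentially the same power. Heat would have to destroy over ten times more uric acid only when dye was present and azide absent, which is implausible. Adsorption or settling should likewise have appeared in the controls.

Then I wonder about the shell, since no control examines it directly. Silica and its surface groups could weaken the erbium emission or alter its green-to-red balance. Yet erbium's shielded transitions barely shift with their surroundings, silica is transparent in the red, and a coating often protects against quenching by water. Emission around 650 to 680 nm should still overlap the flank of verteporfin's band near 690 nm. To change the conclusion, the shell would have to extinguish nearly all useful emission, but the 30% loss was obtained with the shell already present. Dimming could reduce that signal, but could not create it.

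The thickness does limit what I can say about the transfer route. Förster transfer works over a few nanometres, so dye outside a 20 nm shell is more likely to absorb emitted photons. Either route counts as activation by the particles, and the dye-only control shows that 980 nm light does little to verteporfin directly.

I would conclude that the nanocrystals activate the attached verteporfin under 980 nm excitation, most plausibly through upconverted emission, and that the resulting oxidation is probably mainly due to singlet oxygen, given its suppression by azide. The effect is at least about tenfold above the controls, though it does not establish a quantum yield or demonstrate Förster transfer.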